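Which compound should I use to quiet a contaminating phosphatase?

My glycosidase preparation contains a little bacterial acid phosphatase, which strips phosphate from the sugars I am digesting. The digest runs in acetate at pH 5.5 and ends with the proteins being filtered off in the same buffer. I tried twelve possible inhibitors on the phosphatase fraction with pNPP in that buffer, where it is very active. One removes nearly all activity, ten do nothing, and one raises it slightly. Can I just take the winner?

Most people would take the strongest inhibitor and try it in a small digest, and that is the right move for you.

There are projects in which rejecting the other eleven would be premature. A ligand's effect on an acid phosphatase can change with pH, so something inactive or mildly stimulating in acid may inhibit at pH 8. Anyone seeking inhibitors in general, or for use near neutrality, should test both. Your sugars are only ever exposed to the enzyme at pH 5.5, and you screened in that very buffer. Whatever the stimulator might do at pH 8 cannot protect them.

Make a dilution series of the winner in your digest buffer. Subtract enzyme-free blanks, divide each rate by the vehicle rate, and pick the lowest concentration that gives the suppression you need. Then run pilot digests with and without it for the full incubation time. Check that the sugars keep their phosphate, since they may compete differently from pNPP, and that the glycosidase still works. If both checks pass, scale up.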